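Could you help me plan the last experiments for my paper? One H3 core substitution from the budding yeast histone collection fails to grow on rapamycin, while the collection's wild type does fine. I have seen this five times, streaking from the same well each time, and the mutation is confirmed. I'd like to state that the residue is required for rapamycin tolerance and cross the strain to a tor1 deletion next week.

All five results came from one well, so they would share any ploidy change or stray mutation. Even sensitivity this severe might vanish, or become worse, in a remade strain.

Hold the cross until flow cytometry places your stock against haploid and diploid standards. A diploid would mate happily, then give dead spores resembling a tor1 interaction.

Meanwhile, integrate mutant and wild-type cassettes separately into a fresh haploid, cross in the second H3-H4 deletion, and spot several independent isolates with and without rapamycin. Make your claim once sensitivity reproduces and cosegregates with the substitution.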